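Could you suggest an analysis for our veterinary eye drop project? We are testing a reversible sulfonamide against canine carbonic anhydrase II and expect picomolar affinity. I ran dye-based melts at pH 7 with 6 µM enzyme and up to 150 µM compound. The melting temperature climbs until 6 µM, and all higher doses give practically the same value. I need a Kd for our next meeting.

Verify the active enzyme concentration, then force a ligand-depletion model through just the ligand-free melting temperature and the 6 µM point. Leave higher doses unfitted. Equilibrium predicts continued rising, so your plateau may reflect slow dissociation, and fitting it would understate affinity.

This remedy is empirical and needs validating for your enzyme. Repeat at pH 5, where binding weakens, using that condition's unfolding parameters. Divide each Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), where pKs and pKz are the sulfonamide and zinc-bound water pKa values. These intrinsic constants should agree within about twofold.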